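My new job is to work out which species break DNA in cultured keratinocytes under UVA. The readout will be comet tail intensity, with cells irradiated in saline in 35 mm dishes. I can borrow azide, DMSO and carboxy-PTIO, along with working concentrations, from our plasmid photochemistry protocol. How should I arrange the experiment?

These tools are crossing from a chemical system into a living one, where they have many more things to act on. If an inhibitor itself provokes the endpoint, any benefit gets buried. For me, breaks from a scavenger would be charged to UVA, and I'd underrate whichever species it removes.

I know that concentrated DMSO harms cells, and that carboxy-PTIO, although it protects plasmid, can give lymphocytes substantial comet damage all by itself. Other laboratories see no harm in other cells and assays, so I can only suspect it in keratinocytes.

I'll settle that in the dark first, testing each scavenger and solvent against saline and a positive control, with the planned dose, timing, temperature and handling. Anything that lifts the baseline gets diluted and retested for plasmid protection, or replaced. Then come three independent UVA series, each including zero dose for scavenger and vehicle. I'll write "no protection" only where the curves start low together and rise together.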